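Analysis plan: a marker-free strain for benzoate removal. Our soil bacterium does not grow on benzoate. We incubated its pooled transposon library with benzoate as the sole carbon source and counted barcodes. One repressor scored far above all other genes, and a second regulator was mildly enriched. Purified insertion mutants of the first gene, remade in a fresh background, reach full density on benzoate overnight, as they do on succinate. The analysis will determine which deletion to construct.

We will select the highest-scoring repressor for a single in-frame deletion. Enrichment against a nongrowing pool can make a feeble grower look excellent, so scores alone would call for building a double deletion with a supported second repressor, alongside both singles. Here, however, disrupting the first gene already gives robust growth in pure culture, which establishes that no partner is required.

The deletion will be compared with the parent and an insertion mutant in replicated benzoate cultures. We will accept it if it matches the insertion mutant in lag, rate, and final density.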